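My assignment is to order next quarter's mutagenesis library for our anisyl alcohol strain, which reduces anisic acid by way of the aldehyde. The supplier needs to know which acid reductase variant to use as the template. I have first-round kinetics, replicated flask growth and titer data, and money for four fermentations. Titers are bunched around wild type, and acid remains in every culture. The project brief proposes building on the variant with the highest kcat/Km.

Similar flask titers can hide very different fermenter behavior when an enzyme makes an aldehyde. At higher flux, excess aldehyde can harm cells or cycle back to acid, so our leftover acid does not establish that we need speed. I could spend the whole library pushing activity in the wrong direction.

The order must wait for the fermentations. I'll shortlist everything with normal growth and titer near wild type, ignoring residual acid. Then I'll map activity using kcat/Km and kcat × S/(Km + S) over believable substrate concentrations S. The slowest shortlisted variant gets a run, as do wild type, the flask leader, and one bridging the widest activity gap.

I'll track biomass, acid, alcohol and, if feasible, aldehyde. If the slow variant grows and converts better, I'll test reduced wild-type expression too, since the case for slower enzymes is still tentative. I also need funds to replicate the winner and run it in fed-batch before naming a template. A stall there would send me to the downstream reductase and its cofactor first.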